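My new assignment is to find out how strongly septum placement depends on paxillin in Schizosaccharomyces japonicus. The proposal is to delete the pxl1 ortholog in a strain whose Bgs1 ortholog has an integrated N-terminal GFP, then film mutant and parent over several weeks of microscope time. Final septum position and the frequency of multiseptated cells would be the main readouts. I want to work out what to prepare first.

An off-center septum can be the end point of a ring that slid. In S. pombe pxl1Δ, rings slide until the septum appears, and GFP-Bgs1 partially suppresses both this and the septation defects. My species may behave similarly, so I should check before spending those weeks. A tagged parent would not reveal a rescue confined to the mutant.

I will prepare wild type and deletion, each with and without the fusion, using several independent isolates. I will stain early log-phase cells with Calcofluor White, starting at 50 μg/ml. From length L and septum-to-nearest-tip distance d, I get percent offset as 100 × (L/2 − d)/L. I will score the fraction above 10%, and count singly septated and multiseptated cells separately.

If the gap between mutant and wild type matches across backgrounds within a narrow confidence interval, I can use the tagged strains for both readouts. If the interval is wide, I will add isolates. If the gaps differ in either direction, I will measure the defect with untagged Bgs1.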